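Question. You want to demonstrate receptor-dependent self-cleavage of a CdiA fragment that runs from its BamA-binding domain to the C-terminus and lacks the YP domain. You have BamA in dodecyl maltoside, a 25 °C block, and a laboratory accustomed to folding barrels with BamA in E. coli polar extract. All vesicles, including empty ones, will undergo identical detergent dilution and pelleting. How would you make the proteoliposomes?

Model answer. Residual detergent might promote cleavage, but identically treated empty vesicles provide the control for it.

The real temptation is to reuse conditions proven for another function, particularly ones that look natural and promise little background. Restrictive conditions suppress the unassisted reaction, and if the helper doesn't assist the difficult step, they can suppress the wanted reaction too.

CdiA probably enters the bilayer by itself once docked, without the assistance that BamA gives barrels. With the house lipid, cleavage is undetectable, and BamA would wrongly seem inadequate as a receptor.

Although extract supports folding, CdiA needs a different choice. Saturated C10 to C14 phosphatidylcholines work, and DMPC works best. Mix 40 µl of sonicated DMPC (20 mg/ml) with 200 µl of 10 µM BamA. After five minutes on ice, add 8 ml of detergent-free buffer and chill for 30 minutes. Pellet at about 250,000 × g for two hours, resuspend in 200 µl and sonicate briefly. With 2.5 µM BamA and 1 µM CdiA, expect over 70% cleavage in four hours at 25 °C, well clear of the tenth or so in empty vesicles.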